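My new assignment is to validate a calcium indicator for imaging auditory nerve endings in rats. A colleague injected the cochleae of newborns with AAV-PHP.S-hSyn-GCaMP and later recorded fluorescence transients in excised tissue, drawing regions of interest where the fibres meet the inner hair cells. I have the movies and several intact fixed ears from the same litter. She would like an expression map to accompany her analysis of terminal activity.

Those regions also include the bases of the hair cells, which have calcium signals of their own. If they make GCaMP, some supposed terminal activity could be presynaptic. The synapsin promoter is no assurance: in gerbils injected as pups, this vector type can express in a majority of inner hair cells. I do not know the fraction in rats.

So the map must show many hair cells and their innervating neurons together. A thin cut down the modiolus would leave me judging each turn from a couple of cells. Instead I'll decalcify and make roughly 220 µm vibratome slices at right angles to that axis, adjusting if rat anatomy requires it.

Anti-GFP will detect GCaMP, while calretinin, parvalbumin and location will identify the cells. In confocal stacks of cleared slices, I'll measure inside hair cell bodies, away from bright endings. Anything over two standard deviations above average non-neural background counts as positive, and I'll tabulate both populations by turn.

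Should hair cells prove positive, we must treat her traces as potentially mixed signals.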